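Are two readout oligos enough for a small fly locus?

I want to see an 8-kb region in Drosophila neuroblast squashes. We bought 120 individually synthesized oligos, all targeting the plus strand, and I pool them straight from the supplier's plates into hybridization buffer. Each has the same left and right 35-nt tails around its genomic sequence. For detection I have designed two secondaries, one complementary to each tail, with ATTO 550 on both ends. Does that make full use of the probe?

Yes, it does. The thing to count is how many different tail sequences end up on the chromosome. People who hybridize a double-stranded PCR product have four, because each strand contributes its own pair, and they get a brighter signal by including the reverse complements of both secondaries. You are using synthetic single strands as supplied, all sharing one pair of tails. That makes two sites, and you have a secondary for each. Complementary versions would add expense and tie up some of your detection oligos.

Keep your design. Have each secondary cover the outer 33 nt of its tail, which leaves a 2-nt gap for the dye beside the genomic portion. Mix both with the pool in your normal formamide, SSC and dextran sulfate buffer, heat to denature, and put the mixture on the denatured squash. Hybridize at 37°C overnight, then do your routine washes.

If the primaries are unlabelled, each can recruit at most four dyes. Include a slide with secondaries alone, imaged with the same settings, to help distinguish a small true spot from background.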